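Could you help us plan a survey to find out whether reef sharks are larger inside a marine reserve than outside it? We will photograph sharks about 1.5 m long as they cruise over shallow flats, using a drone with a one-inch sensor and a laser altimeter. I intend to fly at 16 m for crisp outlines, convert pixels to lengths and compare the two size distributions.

More detailed drone images do not always yield more precise lengths. With some equipment, straight, stationary dolphins measure more consistently from 40–50 m than from 16 m. Your sharks and camera might not follow suit, and extra scatter would blur any reserve effect, so settle the height first.

Anchor a measured 1.5 m target on the flats. Photograph it on about ten separate hovers each at 16, 30 and 45 m, then calculate each height's scatter and mean error. Survey both areas from the most repeatable height whose bias is small beside the size difference you hope to detect.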